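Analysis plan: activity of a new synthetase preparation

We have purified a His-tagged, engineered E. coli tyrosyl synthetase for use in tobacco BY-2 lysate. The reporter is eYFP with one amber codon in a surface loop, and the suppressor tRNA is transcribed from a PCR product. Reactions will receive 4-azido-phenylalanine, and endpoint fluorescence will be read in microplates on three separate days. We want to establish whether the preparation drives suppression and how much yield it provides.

The primary comparison will be between the complete reaction and one lacking only the synthetase. BY-2 lysate can produce reporter from this analogue and tRNA alone, probably through charging by tobacco synthetases. That signal also vanishes when the analogue is withheld, so analogue dependence cannot establish that our preparation is active.

1. Every plate will carry complete reactions (C), synthetase-free reactions (H), an amber-free reference (R), template-free blanks and analogue-free reactions to detect readthrough with natural amino acids. Starting conditions will be 5 mM analogue, 50 nM tRNA template and 3 µM synthetase.

2. Enzyme will be added as purified protein. Lysate still expressing it can cut yield severely, probably by competing for expression machinery.

3. After blank subtraction, we will report total suppression as C/R, host-only suppression as H/R and the primary outcome, gain from added enzyme, as (C − H)/R. Because both routes share tRNA and ribosomes, this gain represents neither a catalytic rate nor the share of product our enzyme charged.

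4. We will declare the preparation active only if C consistently exceeds H across days, beyond replicate scatter. Equal signals or a flat titration will be recorded as unresolved, since the enzyme could be inactive or masked. If both signals approach R, we will reduce analogue or tRNA template and titrate again, including zero enzyme.

5. Provided our variant accepts it, O-propargyl-tyrosine will serve as a second substrate, with its own omission controls.

6. Click labeling or mass spectrometry will check what was incorporated, although neither identifies the charging enzyme.

Evidence for host charging is limited to fluorescence in one lysate system, and the responsible enzyme is unidentified. We will therefore remeasure H whenever the analogue, tRNA or lysate changes. Wherever H is at background, comparing reactions with and without analogue will suffice.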